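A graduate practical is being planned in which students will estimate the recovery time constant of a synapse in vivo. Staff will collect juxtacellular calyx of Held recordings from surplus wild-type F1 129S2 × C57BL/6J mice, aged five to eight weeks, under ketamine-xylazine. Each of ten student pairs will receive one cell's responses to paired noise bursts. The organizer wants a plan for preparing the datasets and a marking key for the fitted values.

The surplus animals are 129S2 hybrids, and that determines whether the exercise can work. Their calyces are spontaneously active at about twice the C57BL/6J rate and show very little depression during sound. Students would be fitting exponentials to nearly flat data, and their time constants would give no fair basis for marks. We will therefore obtain C57BL/6J mice aged 30–60 days.

**Recording target.** The fitting exercise will use cells with spontaneous rates below 20 Hz, where depression is deepest. About half of wild-type cells meet that criterion, so staff will aim for about twenty good recordings to supply ten pairs. Each pair will also receive a faster cell for comparison.

**Acquisition.** Staff will give ketamine and xylazine intraperitoneally at 65 and 10 mg/kg and establish normal hearing with auditory brainstem responses. Every 4 s sweep will consist of 200 ms of silence, two 400 ms bursts of noise (2–40 kHz, 80 dB SPL), and a closing silence. The intervals between bursts will be 40, 80, 160, 320, 640 and 1280 ms.

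**Student analysis.**

1. Calculate the spontaneous rate and the sustained driven rate, which should be around 150 Hz.
2. Differentiate the trace and take each EPSP's maximum rate of rise as its strength.
3. Normalize to the pre-sound mean, and report the average over the closing 50 ms of the first burst.
4. Plot normalized strength at the onset of the second burst against the interval, and fit one exponential.
5. Present the quiet and fast cells separately.

**Marking.** Quiet cells should retain roughly 60% of baseline, with time constants averaging about 200–250 ms. Since those figures are averages, staff will fit every distributed quiet cell in advance and mark each pair against the value for its own recording.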